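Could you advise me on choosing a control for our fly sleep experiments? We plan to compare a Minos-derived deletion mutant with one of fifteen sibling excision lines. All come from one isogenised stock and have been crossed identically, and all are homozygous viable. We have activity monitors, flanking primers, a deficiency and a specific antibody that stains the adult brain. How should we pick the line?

Genetic background is the usual concern, but your shared stock and crosses largely cover it. I would think harder about how a line gets declared normal. When a sorting rule recognises only conspicuous cases, subtle ones land among the negatives. In chromatin mapping, for instance, fragile DNA-packaging particles yield fragments too short for the standard size window, so occupied sites appear empty.

Your tempting rule would be PCR size. A mutant with a small or remote lesion would pass as normal, and comparing it with your deletion could hide a real sleep defect.

A Minos line can have complete excision, intact exons and no detectable protein. Only one such allele is characterised, and its small intronic deletion is merely the suspected cause, but a normal band clearly cannot certify a control.

Stain brains from all fifteen lines beside wild type and a known null. Choose one with normal signal, and confirm normal sleep against wild type. Test any weakly staining line for complementation over the deficiency, and if it fails, sequence its entire locus, including introns, against the parental chromosome.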